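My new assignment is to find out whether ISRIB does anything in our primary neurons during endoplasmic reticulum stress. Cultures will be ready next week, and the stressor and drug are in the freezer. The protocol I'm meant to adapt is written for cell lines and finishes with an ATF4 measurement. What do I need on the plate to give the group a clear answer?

Above all, I must measure translation alongside ATF4. In cultured embryonic rat cortical neurons given 100 nM thapsigargin, 500 nM ISRIB recovers some protein synthesis with ATF4 scarcely reduced, so the inherited protocol could make a working drug look dead.

Other labs' experience is mixed, which means checking our own cells. I'll compare vehicle, stress, and stress plus ISRIB, using homopropargylglycine labeling in one set of wells and neuronal nuclear ATF4 in their sisters. If synthesis rebounds even partway, I'll tell the group that ISRIB is active.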